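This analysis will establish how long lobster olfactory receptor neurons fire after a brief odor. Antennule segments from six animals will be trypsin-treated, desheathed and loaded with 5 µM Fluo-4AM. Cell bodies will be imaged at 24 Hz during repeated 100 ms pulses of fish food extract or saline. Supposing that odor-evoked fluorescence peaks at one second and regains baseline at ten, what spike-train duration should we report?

The quantity wanted is the time between the first and last evoked spikes, and several conversions separate it from the camera signal. Odor first reaches the dendrites inside the aesthetascs, where it can linger and where transduction can outlast the 100 ms pulse. The resulting depolarization drives spikes, and calcium enters the soma through voltage-gated channels, possibly supplemented by subthreshold entry or release from stores. Somatic calcium therefore need not come entirely from spikes.

Once inside, calcium binds to native buffers and Fluo-4, enters organelles and is eventually pumped out. This is the main difficulty, because calcium remains after the last spike. Somatic clearance commonly takes seconds, and the dye's own buffering prolongs it. With an illustrative decay constant of three seconds, a burst ending at one second would leave about 5% of its peak signal at ten seconds, reproducing the supposed trace with nine seconds of silence. Imaging at 24 Hz samples this decay well but does not remove it.

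The peak is not a dependable endpoint either. It marks the moment when removal catches up with entry, or when the dye nears saturation. An adapting neuron could keep firing at a falling rate for several seconds while fluorescence declines, and its last sparse spikes could be lost in noise. Brief firing with slow clearance and prolonged firing with faster clearance can thus give nearly the same curve. Saline pulses do not distinguish them.

No spike-train duration should be reported from these data alone. The supported result is a somatic calcium response that peaks at one second and recovers by ten, with substantial firing probably ending earlier than that recovery. Duration requires loose-patch or cell-attached recording during imaging, with the end of the response defined against each cell's spontaneous firing. Those paired recordings could also calibrate spike inference for the remaining cells.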